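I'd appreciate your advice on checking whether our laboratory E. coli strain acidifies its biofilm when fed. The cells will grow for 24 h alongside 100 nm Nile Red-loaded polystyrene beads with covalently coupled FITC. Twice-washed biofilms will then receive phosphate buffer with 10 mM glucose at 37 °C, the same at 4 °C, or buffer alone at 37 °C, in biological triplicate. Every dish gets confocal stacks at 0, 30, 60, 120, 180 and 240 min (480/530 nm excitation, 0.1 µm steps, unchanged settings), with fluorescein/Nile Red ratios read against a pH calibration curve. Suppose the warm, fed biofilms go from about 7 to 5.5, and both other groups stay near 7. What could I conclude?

Fluorescein has a pKa near 6.4, so a change from pH 7 to 5.5 means a severalfold loss of signal relative to Nile Red. Any alternative explanation must produce a change that large, and only in warm, fed dishes.

The imaging light is the first candidate. Six stacks at 0.1 µm spacing give considerable exposure, and preferential bleaching of fluorescein would look like acidification. However, the unfed dishes receive the same exposure at the same temperature and stay near 7. Feeding could alter bleaching by lowering oxygen, but that generally slows photo-oxidation and is unlikely to turn a negligible loss into a severalfold one.

Nile Red is the second candidate, because it is only physically trapped and could move into cell membranes, changing the reference signal. Yet it is held well by glassy polystyrene, and the beads have already spent 24 h with the cells and been washed twice. Continued leakage would also affect the warm control, while glucose offers no plausible way to brighten the bead-associated dye severalfold. The covalent linkage makes comparable loss of fluorescein unlikely too.

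Finally, the phosphate buffer absorbs the acid being measured. Fermenting 10 mM glucose can yield roughly 20 mM acid or somewhat more, enough to overcome dilute phosphate, especially within a biofilm. Stronger buffer would reduce the fall, but could not create it.

The result would support the conclusion that this strain acidifies its biofilm by metabolising glucose, reaching about pH 5.5 around the beads within four hours. The unfed group shows that glucose is required, and the cold group supports a need for active metabolism. The value describes extracellular pH at that buffer strength, and does not identify the acids or report cytoplasmic pH.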